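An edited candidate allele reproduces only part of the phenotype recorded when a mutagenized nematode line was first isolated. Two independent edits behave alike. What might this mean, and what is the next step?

Most likely your candidate is a real contributor, and the original line carries another mutation that enhances it or causes the remaining features. Agreement between two independent edits makes an editing accident unlikely.

The next step is to score the original isolate, both edits and the unmutagenized parent side by side, blind and at matched stages, after about three well-fed generations. Then work through these possibilities:

1. If the original is still more severe, look for a second mutation. Cross it to an edited line, which keeps the candidate homozygous while other variants segregate. Recovering the full phenotype in about a quarter of F2s suggests one recessive modifier. Confirm their phenotypes in the F3, then sequence pools of strong and mild lines, about 20 to 50 each. Include variants near the candidate, since these survive backcrossing.

2. If the original now matches the edits, the first description may reflect different temperature, food or scoring, or a modifier that has since been lost. Thaw the earliest freeze and repeat the original conditions. If the founder was selected as an F1, also test your edit as a heterozygote. Should that fall short, the founder may have been heterozygous for two interacting recessive mutations (nonallelic noncomplementation). Sequence the earliest stock and keep heterozygous calls, because a partner that is lethal or sterile when homozygous tends to disappear with selfing.

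3. If your edit isn't the exact original change, the alleles may differ in strength or kind. A knockout need not mimic a missense allele, and silent changes added during editing can affect splicing or expression in both lines. Check the sequence and remake the precise allele if necessary.

4. If you edited a different strain from the one mutagenized, its background or a missing reporter transgene could explain the gap. Repeat the edit in the screen's parent.

The best complementary test, and the fallback if segregation is messy, is to repair the candidate to wild type in the original line. A residual phenotype shows that other variants act independently, while complete rescue suggests that any modifier still present depends on your candidate. Finally, confirm a suspected modifier by adding it to the edited strain. Score each feature separately throughout, because what was recorded as one phenotype may be two.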